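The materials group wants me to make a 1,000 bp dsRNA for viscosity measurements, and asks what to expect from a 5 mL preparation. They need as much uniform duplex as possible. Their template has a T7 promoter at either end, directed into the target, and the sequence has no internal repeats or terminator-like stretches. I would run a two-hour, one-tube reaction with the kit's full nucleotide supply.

With a long target, people tend to fear stop signals within the sequence, but this one has no obvious candidates.

I'm more interested in the fact that every enzyme starts out aimed at those coming from the other end. When motors run both ways on one rail, encounters can halt them, and a generous fuel supply doesn't clear the line. The sense and antisense polymerases here probably hamper each other in that way. I should expect only a seventh to a third of what a better layout gives, so a forecast from the kit's advertised capacity would promise far too many samples. As a separate matter, run-off RNA can contain apparent multimers, which could push the viscosity up.

I'll propose a template in which the promoters face outward, about 225 bp apart, and each transcribes a target copy of its own. Both copies need sense on the top strand. Beyond each I'll put three terminators, and I'll open the plasmid in its backbone. Treating with DNase and RNase T1 before purification will remove the template and uneven tails, and should leave fewer apparent multimers than run-off would.

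I won't quote milligrams until I've run 250 fmol in a 20 µL pilot. After trimming and purifying, I'll multiply A260 by 46.5, the dilution factor and the volume in millilitres to get micrograms. Long targets can give shorter duplexes with either layout, so I'll count only the full-length fraction on a native gel when scaling to 5 mL.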